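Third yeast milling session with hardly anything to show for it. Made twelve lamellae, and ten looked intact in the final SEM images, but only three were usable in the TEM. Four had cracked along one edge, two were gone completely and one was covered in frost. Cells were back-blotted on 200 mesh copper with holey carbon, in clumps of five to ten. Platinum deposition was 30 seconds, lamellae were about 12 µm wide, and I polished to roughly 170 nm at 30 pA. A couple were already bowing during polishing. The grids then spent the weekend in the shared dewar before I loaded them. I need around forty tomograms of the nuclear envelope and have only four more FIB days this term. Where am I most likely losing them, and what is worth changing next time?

You are most likely losing them to stress in the support, with handling finishing them off. Bowing during polishing shows the stress precedes storage, and edge cracks fit that. The frost points separately to transfer or storage.

Next time, cut stress relief trenches about 0.5 µm wide, a few microns from each side, before thinning. Narrow the lamellae to 8 to 10 µm and finish at 200 to 220 nm, stopping if they bow. Choose clumps near square centres with intact film. Your 30 pA polish is fine, and I would leave the platinum unless the front edge is eroding.

Load the same day if possible, using fresh nitrogen and dry, precooled tools, with the milling direction perpendicular to the tilt axis. Otherwise, store the closed box in an undisturbed dewar.

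On the first day, alternate old and new designs on each grid and image them all just before unloading. If only the new ones survive, you have your fix. If both leave intact and arrive broken, examine clipping and loading. If bowing persists, try gold grids with silicon dioxide film.

Six survivors per session with two nuclei each would give you 48 tomograms, so collect from each batch before milling the next.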